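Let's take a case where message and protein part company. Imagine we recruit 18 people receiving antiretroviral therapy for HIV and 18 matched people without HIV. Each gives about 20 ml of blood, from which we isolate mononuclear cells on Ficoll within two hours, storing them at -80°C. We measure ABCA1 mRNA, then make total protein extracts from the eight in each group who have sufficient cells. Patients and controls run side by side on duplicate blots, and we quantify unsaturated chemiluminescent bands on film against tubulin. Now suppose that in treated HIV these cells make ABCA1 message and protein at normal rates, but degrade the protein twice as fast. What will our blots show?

At steady state, the amount of a protein equals its synthesis rate divided by its degradation rate constant. With synthesis unchanged and degradation doubled, your patients' cells should hold half as much ABCA1. The protein normally turns over within hours, so people on long-term therapy will have reached that level long before you draw blood.

That fast turnover does make me consider the two hours before isolation, since ABCA1 could drift in the tube. To erase the difference, though, the patients' cells would have to lose their faster degradation and largely re-equilibrate during the wait. Cooling to room temperature slows both synthesis and breakdown, the cells remain in their own plasma for most of that time, and both groups are handled alike. Some drift is plausible, but loss of a twofold difference is unlikely.

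The other question is whether film will preserve the ratio. Its useful range is narrow, and an overexposed band would compress the difference or hide unequal loading. Your bands are unsaturated and run side by side, however, so remaining nonlinearity should affect the exact ratio without concealing the reduction.

Your blots should therefore show a weaker ABCA1 band, at roughly 250 kDa, in the patients, with an ABCA1-to-tubulin ratio averaging about half that of controls, while mRNA is similar between groups. Individual values may overlap with eight people per group. The blots alone would not distinguish faster degradation from reduced translation, which would take a turnover measurement in fresh cells.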